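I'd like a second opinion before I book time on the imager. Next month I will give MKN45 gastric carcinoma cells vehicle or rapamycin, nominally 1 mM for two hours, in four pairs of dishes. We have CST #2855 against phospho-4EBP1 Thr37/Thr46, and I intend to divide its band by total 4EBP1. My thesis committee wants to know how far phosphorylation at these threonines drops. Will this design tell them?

Your committee needs two numbers. Under these conditions, doubly phosphorylated 4EBP1 falls to about a quarter while the singly phosphorylated form roughly triples. Your antibody binds both, so the band might stay level or still fall, depending on their contributions. Dividing by total protein cannot separate them.

Start growing cells now for six passages in light or heavy (Lys+8/Arg+10) medium. Give light cells vehicle and heavy cells rapamycin, lyse in 9 M urea with phosphatase inhibitors, and mix 1:1 by protein. Reduce, alkylate, dilute 1:4, digest with trypsin and purify on C18. Capture the peptides on beads carrying #2855, wash, elute with CHCA matrix and run linear-mode MALDI. The forms lie about 80 Da apart, and each has its own isotope partner, which is captured and ionised alike. The single form includes both pThr37 and pThr46.

Use your imager slot to judge drug action from unmixed lysates, probing 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and their totals. Show the committee those blots, both heavy/light ratios, and total 4EBP1 measured with separate beads.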